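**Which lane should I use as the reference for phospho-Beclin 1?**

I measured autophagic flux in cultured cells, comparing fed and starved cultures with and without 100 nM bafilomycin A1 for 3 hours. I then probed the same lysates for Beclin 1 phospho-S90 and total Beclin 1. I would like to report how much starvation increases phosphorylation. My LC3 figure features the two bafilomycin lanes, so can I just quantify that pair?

**Best answer**

Use the drug-free pair. Besides blocking lysosomal degradation, bafilomycin at that dose and duration induces S90 phosphorylation even in fed cells. Dividing by that raised reference can understate the starvation response.

Calculate P = phospho-S90/total Beclin 1 for each lane. Report P(starved)/P(fed) without drug as the starvation effect, and P(fed with bafilomycin)/P(fed) as the drug effect. Don't assume that the two effects add. A band in treated fed cells need not mean exhausted medium or a poor antibody, although an S90A mutant can settle doubts about specificity.

The likely cause is reactive oxygen species generated when the vacuolar ATPase is inhibited, since N-acetylcysteine prevents the induction. Evidence for this is thin, so check it in separate fed cultures pretreated with 5 mM N-acetylcysteine for 1 hour, with and without bafilomycin. Loss of the band supports an oxidative cause.

Keep using the treated lanes for LC3-II flux. If the drug effect rivals the starvation effect, find a shorter exposure that still accumulates LC3-II with little phosphorylation.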